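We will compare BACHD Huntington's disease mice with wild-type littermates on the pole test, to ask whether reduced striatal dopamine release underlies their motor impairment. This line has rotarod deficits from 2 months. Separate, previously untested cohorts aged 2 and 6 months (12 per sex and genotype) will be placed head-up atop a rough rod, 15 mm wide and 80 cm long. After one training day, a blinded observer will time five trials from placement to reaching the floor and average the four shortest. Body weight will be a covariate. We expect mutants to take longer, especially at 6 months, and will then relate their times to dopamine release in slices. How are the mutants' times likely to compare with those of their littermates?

I expect slower turning if these mice are bradykinetic, but a rotarod deficit means falling sooner, which need not mean descending a pole more slowly. Separate cohorts remove practice effects across ages, and blinding covers observer bias. What else sets the time to the floor?

BACHD mice become heavy, often by 20 to 30% at 6 months. A 40 g mouse weighs about 0.4 N, comfortably below a four-paw grip of a newton or more, so it should hold still on a rough rod. Descending head first is harder, because it must brake repeatedly with some paws released. Over 80 cm, that means dozens of chances for a heavy, poorly coordinated mouse to slip.

At perhaps 10 cm per second, a controlled descent takes eight seconds. Sliding half the length could save three, enough to cancel or outweigh an extra second or two spent turning. My clock stops at the floor however the mouse gets there, and keeping the four shortest trials retains slides while discarding the longest hesitation. Impairment could therefore improve the score.

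Can the weight covariate rescue this? Weight will be strongly tied to genotype, and no adjustment can tell a slide from a competent descent. The dopamine correlation would inherit the same ambiguity and could even run backward.

I therefore expect mutant times to be similar to or shorter than those of littermates, with a reversal most plausible at 6 months, although the amount of slipping is unmeasured. Results differ between labs on whether impaired mice actually finish faster. I will keep the cohorts but film all five trials, scoring turning time separately from descent and counting slides and falls as failures. Turning time and failure rate are what I will relate to dopamine release.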